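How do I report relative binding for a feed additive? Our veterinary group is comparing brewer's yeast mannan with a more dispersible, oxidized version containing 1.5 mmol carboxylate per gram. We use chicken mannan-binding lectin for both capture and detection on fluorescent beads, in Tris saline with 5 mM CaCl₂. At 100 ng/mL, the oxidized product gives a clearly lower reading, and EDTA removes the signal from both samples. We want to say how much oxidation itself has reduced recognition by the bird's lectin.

The gap between a neutral mannan and its carboxylated form can depend on the assay's calcium concentration. With human mannan-binding lectin, 5 mM can understate the derivative's relative binding, and raising calcium to 30 mM or beyond can restore a portion without improving native mannan's signal. Your single buffer cannot separate that portion from the rest.

Your carboxylate concentration is just 0.15 µM, but this offers no reassurance. It excludes bulk calcium depletion while leaving local association, screening and conformational effects possible. Evidence is limited to the human lectin and one kind of mannan, and other lectins can behave differently, so check the chicken protein directly.

1. Make three buffers containing 5, 30 or 100 mM CaCl₂ in 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4. Each sample stays at its assigned level from capture through washing and detection.
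2. Dilute both products twofold from 100 ng/mL in all three. Continue well below 3 ng/mL, because your native reading may be saturated.
3. Give each buffer its own blank and EDTA control, with EDTA exceeding that buffer's calcium.
4. Find concentrations that produce equal blank-corrected signals below saturation, and calculate R = oxidized concentration / native concentration. A falling R with a stationary native curve reveals a buffer-dependent deficit.
5. Quote R at the lowest calcium concentration on its plateau, testing more concentrations if necessary, and show every level. That value represents the loss calcium cannot undo.
6. Add a 5 mM calcium condition with 75 mM extra NaCl. If it helps as much as 30 mM calcium, general charge screening is the likely explanation.

Do not ascribe the leftover gap to chain breakage without size-exclusion chromatography and light scattering, or interpret it as affinity per residue. For claims about living birds, also measure at their physiological free calcium concentration, using about 1.2 mM as a starting point.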